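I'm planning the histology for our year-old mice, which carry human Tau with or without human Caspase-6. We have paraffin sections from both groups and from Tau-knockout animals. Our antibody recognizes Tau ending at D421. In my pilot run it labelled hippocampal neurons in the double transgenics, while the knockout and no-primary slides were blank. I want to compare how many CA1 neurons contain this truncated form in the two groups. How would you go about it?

Go ahead with staining and counting. Sections become misleading when Tau-C6g is used to look for D13 cleavage, because that antibody labels paraffin mouse brain lacking its epitope, and a denaturing blot is then the better readout. Yours is a different antibody, directed at D421, and it leaves knockout tissue blank. Ordinary immunohistochemistry suits your question.

1. Choose several evenly spaced sections per mouse at matched hippocampal levels. Have a colleague code the slides.
2. Distribute the genotypes evenly across staining batches. Include knockout tissue, a no-primary slide and a section from a positive pilot brain in each batch.
3. Dewax and rehydrate the sections, then repeat the retrieval conditions from your pilot. Quench endogenous peroxidase and block. If the primary was raised in mouse, use a mouse-on-mouse blocking system.
4. Apply the antibody at the pilot dilution, for the same time and at the same temperature. Wash, add the peroxidase detection reagent, and develop every slide in DAB for an equal time.
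5. Counterstain lightly, dehydrate and mount. Confirm that the controls behaved as before, then image all slides with identical settings.
6. Outline CA1 using anatomical landmarks. Fix your criterion for a positive neuron before scoring, and count both labelled and total neurons in systematically sampled fields.
7. For each mouse, divide labelled neurons by total neurons and multiply by 100. Report total neuronal density too, since cell loss could shift that percentage.
8. Decode the slides and compare the groups, treating each mouse as one observation. Plot the individual values and give the difference with its confidence interval. Welch's t-test is reasonable if the values are not strongly skewed.

A higher percentage in the double transgenics would support more D421-truncated Tau when Caspase-6 is expressed. Keep the conclusion to that site, and remember that staining alone does not identify which protease made the cut.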